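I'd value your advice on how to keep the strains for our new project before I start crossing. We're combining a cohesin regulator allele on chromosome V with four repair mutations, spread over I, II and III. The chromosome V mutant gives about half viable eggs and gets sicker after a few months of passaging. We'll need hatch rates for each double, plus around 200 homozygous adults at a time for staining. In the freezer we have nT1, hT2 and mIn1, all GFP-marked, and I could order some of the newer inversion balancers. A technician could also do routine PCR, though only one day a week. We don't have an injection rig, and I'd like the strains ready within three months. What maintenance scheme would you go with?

I'd keep the chromosome V allele over GFP-marked nT1 in all four strains, with each repair mutation homozygous. That shelters the allele that deteriorates, keeps maternal contribution comparable, and needs PCR only during construction and occasional checks. Confirm that nT1 covers your locus.

Score first-generation non-green mothers, with the single mutant taken from nT1 too. Their broods are free of the balancer's aneuploid deaths, but nT1 parentage may still exaggerate lethality in some repair doubles. If one gives no hatching, rederive it with another balancer or from unbalanced heterozygotes before calling it lethal. About a fifth of a balanced mother's surviving progeny are non-green, so 200 adults means sorting at least 1,000 worms.

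If a repair mutant is itself sterile or declines, balance it too, using mIn1 on II or an inversion on I or III, ideally red-marked. Avoid combining hT2 with nT1, as few embryos survive. A chromosome V inversion is better if yield becomes limiting.

Freeze each strain immediately and rethaw every two to three months.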